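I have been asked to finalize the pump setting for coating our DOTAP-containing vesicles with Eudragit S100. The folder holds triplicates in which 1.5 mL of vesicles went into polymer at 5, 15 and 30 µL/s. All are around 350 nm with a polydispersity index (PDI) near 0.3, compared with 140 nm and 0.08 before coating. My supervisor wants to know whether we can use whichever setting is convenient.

Replying that rate makes no difference would claim more than these runs show. Volume divided by rate gives me 300, 100 and 50 seconds. In every run, the first vesicles probably turned negative while positive ones were still arriving to stick to them. I could be looking at three equally aggregated preparations, even with polymer to spare.

What I need most is an addition that finishes within seconds. I'll run replicates at 15 µL/s, at 250 µL/s (6 seconds) and as one quick push, always into excess S100 stirred at 1000 rpm. I'll keep whichever reproducibly brings size and PDI closest to the bare vesicles, then look for clumps by electron microscopy. Zeta potential will only tell me that polymer has adsorbed.

Should the particles stay large, I'll try harder stirring or more dilute vesicles, and vary S100 both downward and upward on its own. The mechanism is inferred and the threshold unknown, so I can't promise a gain. Convenience gets to decide only if the quick push is no better.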